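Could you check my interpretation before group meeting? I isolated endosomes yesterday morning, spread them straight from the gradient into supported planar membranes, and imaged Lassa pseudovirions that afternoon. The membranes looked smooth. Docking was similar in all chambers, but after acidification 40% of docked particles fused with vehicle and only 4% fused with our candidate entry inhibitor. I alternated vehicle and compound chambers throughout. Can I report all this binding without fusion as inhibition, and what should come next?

Yes, you can. Docking without fusion can be a membrane defect when the endosomes have been frozen, because thawed vesicles may form a faulty bilayer that still binds particles. Yours went directly from the gradient onto the support, so that cause is absent, and your vehicle chambers confirm that the membranes worked. Use the ordinary calculation: inhibition = 1 − (treated efficiency / control efficiency) = 1 − (0.04 / 0.40), or 90%. Report it with your particle counts, then run a concentration series and repeat on independent isolations.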